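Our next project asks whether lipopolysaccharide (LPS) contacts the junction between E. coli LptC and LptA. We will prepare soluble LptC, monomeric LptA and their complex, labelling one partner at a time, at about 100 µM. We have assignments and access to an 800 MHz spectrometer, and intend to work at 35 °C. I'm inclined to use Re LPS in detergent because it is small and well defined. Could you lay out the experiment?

The most important change is to start with smooth LPS, which carries O-antigen. It gives small, mappable shifts in these proteins at 0.8 mg/mL. Re LPS is a rough form, and rough LPS can show no binding even in detergent. Why they differ is unsettled, as is whether smooth LPS wins under matched conditions.

1. Obtain laboratory-purified O157:H7 LPS. Other serotypes and commercial material are not established for this mapping. Put ligand and proteins in 50 mM sodium phosphate, 150 mM NaCl, pH 8. Your temperature is within the workable 25–45 °C range.

2. Record each sample without LPS, and set up controls that receive equal volumes of buffer.

3. Add about 0.1 mg/mL LPS. Now and before every later addition, divide each peak's intensity by its LPS-free value. Some sugar- or membrane-binding proteins lose signals across a domain. Such loss identifies only that domain, and lower doses may not recover shifts.

4. If intensities hold, continue through 0.2, 0.4 and 0.8 mg/mL. About 2 mg/mL is also workable for the complex. The LPS still aggregates, so expect no plateau and fit no Kd to its total concentration.

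5. Calculate amide changes against the control as √[ΔδH² + (0.14ΔδN)²]. Mark those above two standard deviations, possibly just 0.02 ppm, and look for clusters on the structure.

6. Compare the complex with each separate partner. The assembled junction can show shifts that the isolated proteins lack.

7. If you still favour Re LPS, titrate both forms in the same detergent-free buffer. This tells you which works without explaining why. Keep Re if it gives clustered, dose-dependent shifts with intensities retained. If neither changes the spectra, use another assay before excluding binding.

If only smooth LPS gives clusters, build your junction map with it and describe an LPS-binding surface, without attributing it to lipid A or sugars.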